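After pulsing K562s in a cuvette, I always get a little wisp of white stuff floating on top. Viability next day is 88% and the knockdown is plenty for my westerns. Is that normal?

Yes, that's normal. The wisp is mostly DNA and protein from the small fraction of cells that burst during the pulse, carried to the surface by tiny bubbles formed at the electrodes. With 88% viability the next day and a knockdown that does the job, there's no reason to change your settings.

When you recover the cells, slide a fine transfer pipette or gel-loading tip past the wisp and draw the suspension gently from underneath into warm medium. The material is sticky and can trap live cells, so leave it behind if you can and don't try to break it up by pipetting. If a little comes across into the well, the culture will be fine.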